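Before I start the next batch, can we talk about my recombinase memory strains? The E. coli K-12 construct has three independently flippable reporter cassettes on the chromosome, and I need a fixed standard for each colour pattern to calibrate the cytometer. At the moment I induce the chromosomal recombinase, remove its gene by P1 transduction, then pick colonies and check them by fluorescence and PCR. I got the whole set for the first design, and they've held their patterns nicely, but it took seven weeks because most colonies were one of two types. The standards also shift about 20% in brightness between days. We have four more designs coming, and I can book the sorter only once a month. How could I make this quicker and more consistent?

I would remove the recombinase from the induced population in bulk, then sort all eight patterns from that pool. Your standards are stable, so the method works, and the time is going into finding rare patterns by hand. All four designs could share one sorter booking.

- Tune the induction first. Sample a few inducer levels at, say, 0, 15, 30, 60 and 120 minutes, let the cells grow out without inducer, and read them on the cytometer. If your two common types are unflipped and fully flipped, intermediate pulses should help. Pool the most diverse samples.

- Transduce that pool and keep thousands of transductants, since a small number will lose the rare patterns. Include citrate during recovery and selection, and freeze the pools until your booking.

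- Sort single cells, about 12 to 24 per pattern, using your existing standards to set gates if the colours match. A pattern at 0.1% is easy to recover. Confirm the orientations and recombinase loss by PCR, and freeze two clones of each.

If transductant numbers are limiting, delete the chromosomal recombinase once per design and supply it from a temperature-sensitive plasmid, which you cure before sorting. For any pattern that never appears, reinduce its nearest neighbour this way or build it directly in the recombinase-free host. Between bookings, screening colonies in a 96-well plate reader will find the moderately common ones.

The 20% shift is probably growth state or instrument drift. Run multi-peak calibration beads each session at fixed gains. If the beads move with the cells, normalise to them. If only the cells move, standardise the medium, aeration and harvest density, for example an OD600 of 0.3, and allow about an hour in aerated buffer with a translation inhibitor for the fluorophores to mature.

For the best consistency, prepare one large batch of each standard and freeze single-use aliquots in 15% glycerol at −80 °C, checking once that thawing preserves the signal.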